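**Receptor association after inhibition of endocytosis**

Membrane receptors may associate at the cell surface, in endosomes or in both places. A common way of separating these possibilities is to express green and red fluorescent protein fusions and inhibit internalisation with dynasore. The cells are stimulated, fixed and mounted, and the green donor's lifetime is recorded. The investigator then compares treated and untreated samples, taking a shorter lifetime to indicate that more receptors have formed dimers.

This inference requires that the photons come from the donor. Dynasore, however, fluoresces across the green and red channels. Fixation, permeabilisation, borohydride reduction and rinsing may all fail to remove it, leaving the entire mountant luminous. The observed lifetime becomes

τ ≈ (1 − f)τcell + fτdrug,

where f is the fraction of photons from the drug. Heavy contamination can move eGFP from about 2 ns towards 0.7 ns, far beyond the usual effect of dimerisation. An identically treated donor reference is no remedy, as expression and quenching both alter f.

Compounds should therefore be tested beforehand. Cell-free, untransfected and donor-only preparations are mounted after drug or vehicle treatment and inspected without background subtraction. Drug-dependent counts in untransfected cells, divided by total counts in expressing cells, give f. A compound is replaced unless its predicted bias lies well below the expected effect. Interference is poorly characterised across protocols, so each needs its own test.

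Acceptor anisotropy under polarised donor excitation supplies independent confirmation. Energy transfer reduces both anisotropy and lifetime, and opposite movements indicate a probable artefact.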